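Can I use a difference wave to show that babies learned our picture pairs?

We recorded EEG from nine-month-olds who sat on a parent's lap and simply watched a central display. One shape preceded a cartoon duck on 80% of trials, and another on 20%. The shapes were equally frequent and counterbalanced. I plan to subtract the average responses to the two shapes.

Best answer: Yes. That subtraction can mislead in speeded tasks, where the cue P300 may grow only when someone uses the cue to prepare a response. There you would compare cues at matched response times, and fast with slow trials within one cue. Your babies only watch, so they have no speeded response to prepare.

Compute high-probability minus low-probability amplitude for each infant, and test the group mean against zero. Findings on what such signals reflect vary between labs, so check that your difference develops with exposure.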